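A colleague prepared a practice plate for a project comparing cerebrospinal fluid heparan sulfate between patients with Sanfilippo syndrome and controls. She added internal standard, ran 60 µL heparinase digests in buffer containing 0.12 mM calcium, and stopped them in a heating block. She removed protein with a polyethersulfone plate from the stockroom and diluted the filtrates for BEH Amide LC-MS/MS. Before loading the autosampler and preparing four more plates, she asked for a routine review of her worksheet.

The detail that stands out is calcium heading for an amide column with nothing to chelate it. Her heat step stops digestion perfectly well, but the calcium passes through the filter. Even at roughly 0.1 mM, such digests may rapidly erode separation, so that one isomer's area includes part of its neighbor's.

She should remake the plate with EDTA at 2.5 mM to safeguard the column. For 60 µL, that requires 6.7 µL of 25 mM stock, comfortably above the calcium and magnesium expected here. It belongs after incubation, when the enzymes no longer need calcium, and before 10 minutes at 95 °C. Calibrators and blanks get it too. Worry about suppression is a reason to compare signals on a spare column, but it does not justify omission.

She should also switch to 30 kDa regenerated cellulose, because polyethersulfone plates, like polypropylene ones, can contaminate filtrates with PEG-like polymers.

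The column effect is anecdotal and its mechanism unconfirmed. Interspersed pooled controls will show whether her resolution lasts across all five plates.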